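Inspecting E. coli colonies for slime is meant to tell you which strains have their capsule genes most active. According to today's reading, it can get the order wrong. Slime probably reflects polymer that has been shed, so a strong producer that holds on to its coat looks unimpressive.

I also read about screening T cell receptors for unwanted recognition of healthy tissue. The cytokine TNFα can stay near background while a marker of granule release shows a definite response, probably because cytokine needs a stronger stimulus. An unsafe receptor could be cleared.

In each, the visible result has a prerequisite of its own, and anything lacking it is underrated.

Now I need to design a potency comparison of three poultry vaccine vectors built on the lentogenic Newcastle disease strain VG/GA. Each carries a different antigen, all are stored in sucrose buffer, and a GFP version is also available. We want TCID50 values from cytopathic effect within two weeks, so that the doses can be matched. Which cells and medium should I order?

My prerequisite is that infected cells change shape conspicuously. A vector that infects quietly would be my unslimy colony or cytokine-negative receptor. I would underrate it, give more of it, and perhaps credit its antigen with a better immune response.

With LaSota, visibility varies with construct and medium. HEK293 can serve for GFP yet show only isolated rounding with a vaccine, and DF-1 may show nothing. That evidence is thin and concerns another strain, so I need a pilot.

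I'll order adherent Vero and serum-free VP-SFM with glutamine as my leading combination, using 1 µg/mL TPCK-trypsin and scoring aggregates and monolayer disruption on days 4 and 7. All three vaccines will go on triplicate plates against alternative cells and media. Afterwards I'll add Alamar blue, which should leave damaged wells blue, and adopt conditions giving clear calls, high titers and healthy mocks for each vaccine.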